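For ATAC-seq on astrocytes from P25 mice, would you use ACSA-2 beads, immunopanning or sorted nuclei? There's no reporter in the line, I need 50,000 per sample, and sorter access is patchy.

I'd use ACSA-2 beads. They need neither a reporter nor a sorter, work well at P25, and usually give a few hundred thousand cells per forebrain, so each mouse can be its own replicate. Small regions such as hippocampus may need pooling.

Dissociate with papain or Miltenyi's Adult Brain Dissociation Kit for about 30 minutes at 37°C, remove debris and myelin, and keep everything cold afterwards. Block Fc receptors, then deplete with anti-O4 beads, because oligodendrocyte-lineage cells can co-purify heavily at this age, probably because some carry the ACSA-2 antigen. Label the flow-through with ACSA-2 beads for 15 minutes in the fridge, and run two successive columns. Aim for about 85 to 90% purity and at least 85 to 90% viability, because DNA from dead cells raises the background. If viability is low, add a dead cell removal step before labelling.

Take 50,000 counted cells straight into Omni-ATAC, which reduces mitochondrial reads. Lyse for three minutes on ice in buffer containing 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin, wash, and tagment in 50 µL for 30 minutes at 37°C. The beads can stay on. The nuclear pellet is almost invisible, so use low-bind tubes and mark where it should land. Purified tagmented DNA keeps at −20°C, letting you amplify all the libraries together.

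Sorted nuclei are better if your tissue is frozen or you're studying stress or activity responses, since warm digestion can alter accessibility at AP-1 sites. In that case, snap-freeze tissue as the mice reach P25 and sort SOX9-positive, NeuN-negative nuclei whenever you can get a booking, allowing time to optimise the stain. I'd choose immunopanning only if it already runs in your lab or you also want cultures, as it takes longer and offers little advantage here.

Pilot two mice with shallow sequencing first. The benefit of depletion may vary with age and region, so compare O4 staining and yield with and without it. Look for a nucleosomal fragment pattern, strong TSS enrichment, and open Aldh1l1 and Slc1a3 loci, with little signal at Cx3cr1, Mog or Snap25. If oligodendrocyte signal persists, titrate the anti-O4 beads or repeat the depletion, as myelin removal beads may miss cells bearing little myelin. Then sequence at least four mice per group to around 50 million read pairs each.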